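Three minutes in cold acidic solvent, then neutralisation and analysis that day: I see that measuring the cofactor NADP takes some haste. Generic profiling can show a rise where the pool really falls, probably because its forms break down and interconvert during extraction and storage. What I take from this is that a tube's contents at use may differ from what went in, however uniform the handling.

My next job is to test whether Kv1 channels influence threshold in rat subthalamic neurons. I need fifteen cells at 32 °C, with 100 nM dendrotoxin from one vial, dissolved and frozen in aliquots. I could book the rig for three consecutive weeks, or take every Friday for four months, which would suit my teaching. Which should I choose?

The schedules differ in how long a prepared solution sits. My aliquots correspond to those waiting extracts, although I can't assume any common chemistry. The NADP error has no dependable direction, whereas fading toxin would shrink my effect and might persuade me to dismiss the channels.

Dendrotoxin reportedly can lose potency within weeks despite proper freezing. The observation is limited and unexplained, so I have no stabilising recipe to borrow. I'll take the three-week block. Should I overrun about four weeks, any null will need new toxin or a positive control.

Large cerebellar nuclear neurons would serve, though their threshold drops only 1.5 to 4 mV. Mine could be equally subtle, so I'll compare spikes at matched interspike voltage.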